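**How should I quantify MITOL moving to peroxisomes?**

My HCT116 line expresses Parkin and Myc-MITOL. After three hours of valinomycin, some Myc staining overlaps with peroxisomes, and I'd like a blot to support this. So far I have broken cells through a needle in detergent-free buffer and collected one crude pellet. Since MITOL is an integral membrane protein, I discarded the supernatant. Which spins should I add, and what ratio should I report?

Add NMS-873 to your lysis buffer, initially at 10 µM, and stop discarding the supernatant. Much of the tagged MITOL can come off membranes during preparation, so pellets alone may hide a sizeable loss. The drug inhibits p97, which may go on extracting MITOL in homogenates. Giving it to the living cells would block the relocation you want to measure.

Prepare a vehicle-only lysate alongside, keeping both cold and moving promptly. After clearing nuclei, save an input and collect successive pellets at 3,000 × g and 100,000 × g. Probe equal cell equivalents of everything for Myc, TOM20, PMP70 and LDH.

Report two ratios. Second pellet over both pellets gives the peroxisome-rich share, provided that pellet is nearly free of TOM20. This describes enrichment, since peroxisomes also enter the first pellet. Final supernatant over all three fractions gives the released share, and those three should account for the input.

The drug's own contribution has not been demonstrated, so see whether it lowers release against vehicle, and keep your microscopy as independent evidence.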